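In hungry Drosophila trained to associate an odor with sucrose, giving sucrose alone in a housing-type agar vial weakens learned approach, whereas giving it in the T-maze training tubes does not. Simply repeating the sugar step in the maze would therefore miss the effect.

Matching or mismatching the training setting does not explain this, because vials also work for flies trained in vials. Nor does reduced hunger, because ordinary food, or sucrose given before training, leaves learned approach intact. Which feature of the vial matters is unknown.

1. Starve wild-type Canton-S flies for 16–20 hours and train them, working at 23°C and 60% humidity.
2. Line 25 ml vials containing 3 ml of 1% agar with filter paper coated in dried sucrose, or plain paper for controls. Arabinose and ordinary food do not work as substitutes. Add no odor, because a novel odor prevents the loss.
3. Three hours after training, tip the groups into their vials in parallel for five minutes, then return them to sugar-free agar vials.
4. Test odor choice six hours after training. Score flies choosing the rewarded odor minus flies choosing the other, divided by the total. Average two groups trained with opposite odors rewarded for each replicate, and aim for ten replicates per condition.

Expect reduced, sometimes abolished, approach. Call this reduced memory expression rather than erasure, since a learned neural response is still detectable an hour after re-exposure. Exposures of two or ten minutes also work, as does exposure a day after training. Flies holding two odor-sucrose memories lose performance on both.

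To use another chamber, compare sucrose and plain paper in both that chamber and vials, confirming that controls remember. If only vials lower the score, use vials. If both do, either will serve. If neither does, check starvation, feeding and stray odors before calling the memory resistant.

The maze remains suitable for ordinary training and testing, for training a second odor pair straight after the first, and for weakening memory by artificially activating reward dopamine neurons.

The container rule isn't established for other wild-type strains, training sugars or rigs, but odor-free agar vials cost nothing extra, so start there. For shock memories or other species, test re-exposure to the original reward or punishment in different settings before relying on it. When a fly's sucrose memory must be kept, leave sucrose out of its holding vials. When you want it weakened, give sucrose in an odor-free agar vial.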